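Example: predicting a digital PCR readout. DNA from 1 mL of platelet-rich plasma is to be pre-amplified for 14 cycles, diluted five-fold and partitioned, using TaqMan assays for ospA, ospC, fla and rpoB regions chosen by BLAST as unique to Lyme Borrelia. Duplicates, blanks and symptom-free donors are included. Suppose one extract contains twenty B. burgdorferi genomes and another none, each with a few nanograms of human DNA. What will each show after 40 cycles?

I'll start with the numbers. Fourteen cycles amplify at most about 16,000-fold, so twenty genomes give up to roughly 300,000 copies of each target. Assuming a 50 µL reaction diluted to 250 µL, that is around 1,300 copies per microlitre, and even tenfold less would be easily seen.

What else could the reagents do? If the probes are present during pre-amplification, the polymerase will cleave some and release dye. But so little product forms that cleavage is slight, and the diluted dye spreads evenly among partitions, so it cannot create a positive cluster. Tube walls could adsorb scarce DNA, and plasma residues could inhibit the polymerase, but losses would have to approach 95% before a target was likely to drop out, which is improbable with a clean extract. Could the human DNA misprime? A few nanograms is only about a thousand genome copies, and a false product would also need to bind the probe.

I therefore expect the twenty-genome extract to be clearly positive for all four targets, with roughly hundreds to thousands of positive partitions each, depending on the volume loaded. Those counts represent pre-amplified copies, not original genomes. The other extract should match the blanks, with no positive partitions or an occasional stray.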